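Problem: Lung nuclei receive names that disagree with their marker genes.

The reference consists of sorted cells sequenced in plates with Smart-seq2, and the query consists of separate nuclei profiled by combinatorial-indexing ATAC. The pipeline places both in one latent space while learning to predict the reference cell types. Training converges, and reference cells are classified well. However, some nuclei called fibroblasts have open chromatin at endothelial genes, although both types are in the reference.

Suspect the RNA classification loss. Adding one rarely improves transfer and can worsen it, particularly in GLUE, however well the reference is classified.

Set its weight to zero, retrain, and label nuclei from their 30 nearest reference cells. Apply that same readout to the supervised model, using matching seeds. Compare average recall across shared types on independently annotated ATAC nuclei from donors unused in tuning. Because methods respond differently, restore the loss if it wins by more than repeat runs vary. If you lack such annotations, use the method's default settings.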